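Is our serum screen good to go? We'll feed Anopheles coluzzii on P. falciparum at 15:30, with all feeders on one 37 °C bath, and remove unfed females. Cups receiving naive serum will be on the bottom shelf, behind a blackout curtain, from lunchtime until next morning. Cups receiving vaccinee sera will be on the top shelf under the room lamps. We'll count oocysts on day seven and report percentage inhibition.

Best answer: Uneven feeder temperature is the first thing people tend to query, but you have a common bath.

The weak point is that your reference group lives under conditions of its own. Percentage inhibition is a ratio, so anything that lifts the reference makes every test sample look better at once.

The curtain should do just that. Expect heavier infection in the naive-serum cups, and apparent inhibition even from sera with no activity.

Hold off until the lighting matches. A. coluzzii kept dark around an afternoon meal become infected more often and carry more oocysts. The cause hasn't been identified, and neither feeding together nor removing unfed females can be trusted to cancel it. Darken every cup for three hours beforehand, feed under foil, and use identical opaque boxes for roughly 18 hours before resuming 12:12. Spread naive and vaccinee cups over both shelves, and confirm that the boxes agree in temperature and humidity.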